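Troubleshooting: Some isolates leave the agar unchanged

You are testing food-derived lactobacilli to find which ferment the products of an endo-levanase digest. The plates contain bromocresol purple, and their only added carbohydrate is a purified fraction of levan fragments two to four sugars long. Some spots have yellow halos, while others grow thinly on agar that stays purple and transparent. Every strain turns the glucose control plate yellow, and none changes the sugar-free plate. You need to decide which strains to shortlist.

Shortlist the strains with yellow halos, and record the others as showing no detectable fermentation under these conditions. Acid from fermentation turns the indicator yellow, so the standard reading is appropriate.

Halo scoring needs extra care when agar contains high-molecular-weight levan and activity is judged by clearing. An endo-levanase can make such agar more turbid through partial digestion, so both cloudy and clear zones need following up by chromatography. Your plates contain only short, freely soluble sugars. There is no large polymer to digest into cloudy material, and you have no reason to cut plugs or change the scoring rule.

The controls cover the ordinary concerns. Yellowing on glucose shows that each strain can grow and acidify this medium, while the unchanged sugar-free plate shows that the base ingredients do not account for the halos. Read all strains at the same incubation time, and give the purple plates longer if slow fermenters interest you. Then continue with your usual growth and pH measurements in broth.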